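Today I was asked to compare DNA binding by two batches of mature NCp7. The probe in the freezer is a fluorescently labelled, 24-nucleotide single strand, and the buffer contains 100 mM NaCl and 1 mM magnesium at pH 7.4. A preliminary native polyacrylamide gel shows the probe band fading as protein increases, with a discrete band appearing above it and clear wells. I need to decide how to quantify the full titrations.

I will score the upper band as bound and analyse this as an ordinary retardation assay. NCp7 can make DNA run ahead of its free position, but that happens with dilute single-stranded circles thousands of nucleotides long, in magnesium and near protein saturation. Those molecules are loose coils whose collapse outweighs the added mass and neutralized charge. My probe has 24 nucleotides, so it has no large coil to collapse, and a slower complex is the expected product.

I will keep the probe concentration, incubation and running conditions identical for both batches, include a protein-free lane, and extend each titration to a plateau. After subtracting background, I will calculate fraction bound as shifted signal divided by shifted plus free signal. If a second discrete upper band appears, I will include it, since this length can accommodate more than one protein.

Then I will compare the half-binding concentrations across independent repeats. I will call them apparent values, and account for protein depletion if the probe concentration is not well below those midpoints.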